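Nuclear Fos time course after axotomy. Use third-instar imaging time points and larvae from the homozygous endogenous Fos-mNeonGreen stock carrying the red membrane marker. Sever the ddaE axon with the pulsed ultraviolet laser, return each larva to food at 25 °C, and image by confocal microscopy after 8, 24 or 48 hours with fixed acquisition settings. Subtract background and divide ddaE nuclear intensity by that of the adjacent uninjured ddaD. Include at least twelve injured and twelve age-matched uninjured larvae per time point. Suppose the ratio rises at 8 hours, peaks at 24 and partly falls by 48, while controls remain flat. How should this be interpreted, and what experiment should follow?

The ratio measures tagged Fos in the injured nucleus relative to a neighbour at similar depth, which cancels much of the variation in mounting and illumination. Flat ratios in age-matched controls argue against a developmental explanation.

One concern is that mNeonGreen could alter Fos function or turnover. However, Fos is essential in flies, and a stock homozygous for the endogenous fusion depends entirely on the tagged protein, so a major functional defect is unlikely. A subtler effect on stability, together with fluorophore maturation, could shift the apparent timing, but would hardly create an injury-specific rise and fall over two days.

Another concern is that ddaD might respond to nearby damage. A rise in ddaD would make the ratio understate the response, while producing the pattern artificially would require a substantial, reversible loss of its Fos. That is unlikely after a focused cut, and the background-subtracted ddaD intensities, collected at fixed settings, provide a direct check.

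The result should be read as an injury-induced increase in nuclear Fos in ddaE, present by 8 hours, highest at 24 hours among the times sampled, and subsiding by 48 hours. It does not by itself distinguish increased synthesis from stabilisation or nuclear import, or show that Fos is needed for regeneration. The next experiment should test dependence on the DLK/JNK injury pathway by expressing wallenda RNAi or dominant-negative Basket in these neurons and repeating the 24-hour measurement against a control transgene. Because a class I driver also affects ddaD, absolute nuclear intensities and uncut neurons of each genotype should be compared too. Loss of the rise would place Fos accumulation downstream of that pathway, and measuring regrowth after Fos knockdown would then test its function.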